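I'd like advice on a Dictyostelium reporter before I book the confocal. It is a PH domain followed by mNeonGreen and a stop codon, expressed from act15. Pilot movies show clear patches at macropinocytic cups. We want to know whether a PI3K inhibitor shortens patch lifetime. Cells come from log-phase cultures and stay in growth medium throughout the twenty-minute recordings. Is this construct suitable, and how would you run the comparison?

Yes, keep it. A fusion ending in mNeonGreen becomes a concern when Dictyostelium develops, because the fluorophore with its C-terminus exposed can lose most of its signal by the slug stage. Your cells are feeding throughout the experiment, and this arrangement works in growing cells.

1. Record inhibitor and vehicle dishes on the same day, matching solvent concentration, illumination and frame interval.
2. Take a frame every few seconds, and use the vehicle movies to confirm that bleaching is slight.
3. Subtract background and define patches with one fixed membrane-to-cytosol threshold.
4. Calculate lifetime as disappearance time minus appearance time, flagging patches that leave focus or outlast the movie.
5. Count patches per cell per minute too, since the drug may prevent them from forming.
6. Summarize by cell, then compare treatments across at least three independent cultures.

The developmental fading has not appeared consistently across labs, so test for it in fully labeled slugs if you ever extend the project that far. These recordings need no new cloning.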